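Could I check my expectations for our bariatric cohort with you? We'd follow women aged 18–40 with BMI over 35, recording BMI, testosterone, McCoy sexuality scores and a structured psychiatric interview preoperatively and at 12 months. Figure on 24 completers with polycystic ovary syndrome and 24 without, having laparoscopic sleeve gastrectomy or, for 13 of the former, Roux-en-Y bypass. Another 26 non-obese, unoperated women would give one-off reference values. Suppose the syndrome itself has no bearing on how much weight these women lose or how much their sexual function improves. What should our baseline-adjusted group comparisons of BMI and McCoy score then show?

The feature I would examine first is that 13 of your 24 women with PCOS have a bypass, while all the others have a sleeve. Any difference between the operations therefore enters your group comparison, multiplied by 13/24, and baseline adjustment won't remove it. At 12 months, though, the operations give fairly similar weight loss. If bypass takes off roughly 0–2 additional BMI units, the PCOS group gains an advantage of about 0–1 unit. Assuming a residual standard deviation of roughly 3–4 units, your 95% confidence interval will extend about 2 units either way. Bypass would need an advantage of around 4 units to move the expected difference to the edge of significance, which is unlikely this early.

The same imbalance should matter even less for McCoy scores. Improvements in body image, mood, mobility and hormonal state follow both operations, and a small extra weight loss should add little beside the variation between women. The procedures would have to differ by about a full residual standard deviation in sexual function to produce an apparent PCOS effect, and there is no good reason to expect that.

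On your assumption, then, both groups should lose substantial weight, roughly 10–15 BMI units, and probably improve their McCoy scores by similar amounts. The baseline-adjusted group differences should be small, with confidence intervals most likely spanning zero, perhaps with a slight lean towards lower BMI in the PCOS group. Testosterone may well fall further in those women without changing that result. Comparing the 11 sleeve patients with PCOS against the 24 without is a useful, if imprecise, check, while the unoperated women show only how close the groups come to reference values. I would report the outcome as no detectable difference, since these numbers cannot exclude a modest one.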